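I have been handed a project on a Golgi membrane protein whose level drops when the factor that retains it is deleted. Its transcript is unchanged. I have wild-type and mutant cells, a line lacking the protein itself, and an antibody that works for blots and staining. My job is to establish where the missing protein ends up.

I need to preserve the protein without changing its route. Overnight bafilomycin is tempting, but it also neutralizes the Golgi and seems to stall exit. I could see a restored Golgi signal and wrongly dismiss lysosomes. That block is inferred from localization and varies between lines, so only staining would show whether mine are affected.

I will therefore collect lysosomes from cells that never see that drug. Both genotypes get dextran-coated magnetite for 24 hours and a 24-hour chase. Half the dishes receive E64d, leupeptin and pepstatin A for the final 24 hours, and half stay untreated. After detergent-free homogenization, I will pass the postnuclear supernatant over a magnetic column and check the captured material for Golgi and ER contamination.

My blots need long exposures with the bottom intact, because staining can miss digested remnants. The target-null line defines background, and LAMP1 provides normalization. More protein and fragments in mutant lysosomes would support delivery. A weak untreated band could simply reflect digestion, which is why I need the inhibitor set. If both sets are negative, the question stays open.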